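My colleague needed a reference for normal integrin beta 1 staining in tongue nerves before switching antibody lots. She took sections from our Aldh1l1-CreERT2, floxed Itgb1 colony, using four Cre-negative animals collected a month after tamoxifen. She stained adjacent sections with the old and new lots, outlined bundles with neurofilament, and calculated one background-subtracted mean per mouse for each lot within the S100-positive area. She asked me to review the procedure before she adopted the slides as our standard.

The usual approach is to treat peripheral nerve from an astrocyte knockout colony as normal tissue, and it fails when the donor is an induced Aldh1l1-CreERT2 carrier. Tongue Schwann cells can express Aldh1l1, and a floxed protein that they make may be depleted in such an animal.

Her four donors were Cre-negative, however. Tamoxifen had no recombinase to activate, so Itgb1 remained intact in their Schwann cells and everywhere else. These nerves are a suitable unrecombined reference, and she has no need for a reporter cross or a deletion assay.

The measurement is also sound. Adjacent sections give the two lots nearly the same tissue, the neurofilament outline keeps bundle selection independent of the antibody being tested, and averaging by animal avoids counting sections as separate mice.

I told her to go ahead. She should keep exposure settings identical, divide the new lot's mean by the old lot's mean for each mouse, and accept the lot if the pattern matches and the ratios meet our normal tolerance.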